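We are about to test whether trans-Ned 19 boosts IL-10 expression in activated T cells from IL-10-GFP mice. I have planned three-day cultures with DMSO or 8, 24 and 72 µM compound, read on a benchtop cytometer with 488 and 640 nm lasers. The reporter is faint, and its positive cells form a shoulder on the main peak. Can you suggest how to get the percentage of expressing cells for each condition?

Most people would start by copying a DMSO gate onto every tube. However, trans-Ned 19 can add green signal without UV illumination, so your shoulder could grow consistently with dose while IL-10 stays unchanged. That warning rests on one lab's experience, so check your own cytometer.

Culture GFP-negative, wild-type T cells in DMSO and at 8, 24 and 72 µM, matching activation, timing, washing and settings. Draw a separate boundary above 99.5% of each control, then count reporter cells beyond the boundary made at their own concentration.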